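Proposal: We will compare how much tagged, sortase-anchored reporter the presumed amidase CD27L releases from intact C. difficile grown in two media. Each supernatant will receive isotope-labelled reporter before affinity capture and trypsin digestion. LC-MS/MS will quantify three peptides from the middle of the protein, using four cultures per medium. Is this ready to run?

Review: Uneven recovery is the obvious concern, but the labelled standard goes in before capture and corrects for it.

I paused instead over release by an enzyme whose cut is assumed. An unexpected product can weigh the same as the expected one and inherit its name. Indeed, wall stems released this way can lack L-Ala and begin at D-Glu, and a trimmed tetrapeptide, ending in alanine, exactly matches an untrimmed tripeptide. Anyone describing the anchor would need fragment ions to tell them apart.

That mistake, however, requires a conclusion that rests on the stem. Your three peptides come from the middle of the protein, and each released molecule supplies them whichever stem it carries. Trimming may well occur, but it cannot change this measurement. Run the comparison as written.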